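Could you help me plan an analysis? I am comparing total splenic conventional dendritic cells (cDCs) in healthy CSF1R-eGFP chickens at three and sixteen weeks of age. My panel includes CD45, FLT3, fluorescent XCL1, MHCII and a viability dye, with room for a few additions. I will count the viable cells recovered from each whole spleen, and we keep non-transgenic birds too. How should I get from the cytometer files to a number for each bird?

Most people would first draw a gate around the eGFP-positive cells, reasoning that cDCs express CSF1R. In young birds, expect that to miss about a fifth of them. The missed cells have just as much CSF1R on their surface, but the transgene reports it weakly or not at all. Older birds also have such cells, possibly in a different proportion, so a change in reporter expression could look like an age effect on cDC number.

Use this plan at both ages.

1. Acquire without an eGFP threshold, and include a fluorescence-minus-one tube for XCL1 and a non-transgenic spleen.
2. Gate leukocytes broadly by scatter, followed by singlets, viable cells and CD45-positive cells. Be strict about viability, as dead cells bind XCL1 regardless of XCR1 expression.
3. Put all of these cells on a FLT3 versus XCL1 plot and take the FLT3-high XCR1-positive cluster. Ignoring eGFP here is what protects your comparison.
4. Let the control tube set XCR1 positivity, and draw the FLT3 line just under the distinct bright population. Accepting all FLT3-positive cells would overcount.
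5. Work out that cluster's share of live singlets and multiply it by the bird's viable cell recovery.
6. Finally, report the cluster's eGFP-positive and eGFP-negative or low fractions, with the non-transgenic spleen defining the split. Both belong in your total.

As checks, nearly all FLT3-high cells should bind XCL1, and some of your cDCs should lack clear green fluorescence. If none do, inspect the parent gates and acquisition settings. Use your spare channels for MRC1L-B, CD3 and Bu-1. Both fractions should be negative for these and high for MHCII.

Please treat a fifth as a rough guide, since it is based on little data from one reporter line. Step 6 will give you the actual proportion for every bird at each age.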